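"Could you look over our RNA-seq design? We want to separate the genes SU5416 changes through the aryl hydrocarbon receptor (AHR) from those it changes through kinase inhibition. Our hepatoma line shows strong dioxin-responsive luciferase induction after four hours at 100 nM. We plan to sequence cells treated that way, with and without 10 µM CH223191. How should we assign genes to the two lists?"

The usual approach calls whatever survives the antagonist AHR-independent, but that would misfile real AHR targets. SU5416 needs the receptor yet largely slips past CH223191, so your cotreated reporter should read almost as high as SU5416 alone, despite the hundredfold excess.

Experience across labs is mixed, so check before sequencing. Run SU5416 reporter dose curves with and without antagonist, using 1 nM TCDD to verify blockade. If inhibition is weak, sequence vehicle-treated and SU5416-treated cells with and without functional AHR instead. Assign responses lost in deficient cells, and rescued by restoring the receptor, to AHR.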